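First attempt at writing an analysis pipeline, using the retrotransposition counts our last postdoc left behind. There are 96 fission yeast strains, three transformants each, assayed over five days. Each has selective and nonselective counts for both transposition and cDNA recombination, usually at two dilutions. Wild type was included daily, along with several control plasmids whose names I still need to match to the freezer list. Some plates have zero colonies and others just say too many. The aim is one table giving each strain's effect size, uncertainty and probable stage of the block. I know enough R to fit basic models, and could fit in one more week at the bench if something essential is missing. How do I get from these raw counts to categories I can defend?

Model the raw counts, then classify strains by their confidence intervals. First make one row per plate, recording strain, transformant, day, plasmid, assay, medium, dilution, volume and count. Keep zeros. Flag "too many" as missing and use the countable dilution. Identify the control plasmids now, because they anchor your categories: for Tf1, an integrase frameshift retains substantial recombination, whereas a protease frameshift loses both signals. Look especially for integrase active-site mutants. Tf1 integrase aids recombination even without catalysis, so the frameshift sets too low a baseline for a pure integration block.

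For each culture and assay, sum usable counts and undiluted volumes plated by medium, then estimate viable cells plated on selection. Fit each assay with glmmTMB, using count ~ strain + (1|day) + (1|strain:transformant) + offset(log(cells)) and family = nbinom2. Use emmeans for ratios to wild type with 95% intervals. For all-zero strains, report an approximate upper frequency limit of three divided by total cells plated.

Choose cutoffs beforehand, say half of wild type for transposition and just below your active-site mutants' mean for recombination (provisionally 60% of wild type for Tf1), and check that the controls classify correctly. Both intervals below their cutoffs suggests a block in expression, cDNA synthesis or nuclear import. Transposition below with recombination above suggests an integration defect. Transposition above means no major defect, and intervals crossing a cutoff leave the call unresolved. Tabulate both ratios, intervals and category, and plot one ratio against the other.

Spend your bench week repeating unresolved strains, uncountable cultures and key hits tested on only one day, alongside wild type, both frameshifts and any active-site mutants. Blot key hits for Gag and integrase too, setting aside those down twofold or more.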